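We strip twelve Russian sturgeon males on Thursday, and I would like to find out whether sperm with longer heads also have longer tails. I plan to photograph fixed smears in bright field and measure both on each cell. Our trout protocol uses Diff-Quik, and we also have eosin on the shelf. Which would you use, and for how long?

I would order Spermac. Both of your stains can swell these heads, Diff-Quik even after fixation, and neither has a timing known to deliver a true-sized head together with a clear tail. Your question needs both.

On Thursday, allow 5 minutes for the supplied fixative and 15 minutes for air-drying at 37 °C. Solutions A, B and C then take 1 minute each, with tap-water washes after all three. Dry, photograph at 1000× and measure about 30 cells per fish. The method is only lightly validated, so examine a few slides for distortion and incomplete tails first.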